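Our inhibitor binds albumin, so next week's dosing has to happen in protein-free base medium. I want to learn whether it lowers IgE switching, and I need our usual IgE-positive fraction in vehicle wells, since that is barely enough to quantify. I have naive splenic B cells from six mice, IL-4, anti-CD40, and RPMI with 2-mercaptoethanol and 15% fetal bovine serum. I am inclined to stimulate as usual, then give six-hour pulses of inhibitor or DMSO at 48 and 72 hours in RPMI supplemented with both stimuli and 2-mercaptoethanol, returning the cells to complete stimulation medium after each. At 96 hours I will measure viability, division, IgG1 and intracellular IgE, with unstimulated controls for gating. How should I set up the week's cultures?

Albumin carried into the pulses could bind the inhibitor. Medium with 15% serum contains roughly 50 micromolar albumin, but removing it and washing once, leaving a few percent each time, brings that below about 0.1 micromolar. Ordinary washing should therefore suffice. Some IL-4 may stick to plastic without carrier protein, but both stimuli are supplied during the pulses and restored afterwards, so loss of stimulation is unlikely to dominate.

The washes also remove what else serum provides, including transferrin-bound iron, lipids and survival factors, none of which the stimuli or 2-mercaptoethanol replace. Two pulses take up twelve of the final 48 hours, when the blasts are dividing roughly every eight to twelve hours. If cycling slows during withdrawal and recovery, the cells could lose around one division, and some will die or be lost in protein-free spins. Switching is linked to division number, and IgE generally needs more divisions than IgG1. At 96 hours, IgE-positive cells therefore sit mostly in the most divided tail, which a modest delay can shrink disproportionately.

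Matched DMSO wells make the comparison fair, but they suffer the same delay. Since the usual IgE fraction is barely quantifiable, both arms could fall to background even with acceptable viability and IgG1. Collecting more events would offset cell loss, but would not lift that fraction above staining background. Extra time in complete medium could restore the missing divisions.

The pulses thus pose a real risk of leaving too little vehicle IgE to measure inhibition, although the size of the drop is uncertain. Split each mouse's cells across inhibitor and DMSO as intended, with two precautions. First, start a vehicle-only pilot now, comparing the exact pulse schedule with undisturbed cultures at 96 and 120 hours. Second, seed duplicate plates next week so that a 120-hour harvest is available. Use the earliest harvest at which pulsed pilot wells reach the usual IgE fraction, and hold the inhibitor experiment if neither does.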